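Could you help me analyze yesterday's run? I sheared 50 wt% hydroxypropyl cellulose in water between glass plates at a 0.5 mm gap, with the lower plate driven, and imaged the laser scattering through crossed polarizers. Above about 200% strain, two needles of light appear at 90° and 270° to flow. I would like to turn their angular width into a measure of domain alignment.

First find out whether the needles appear without your sample, because glass and optics can produce them even through crossed polarizers. Image the empty fixture at several lower-plate rotations, using yesterday's beam position and optical settings. One blank can miss them, since larger strains carry new glass into the beam. If they appear, clean and remeasure. Mask any persistent artifact identically in all frames, treating those pixels as missing, before plotting intensity against azimuth. Measure the needles' width only if they are absent from every blank, survive cleaning and reloading, and follow strain reproducibly.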